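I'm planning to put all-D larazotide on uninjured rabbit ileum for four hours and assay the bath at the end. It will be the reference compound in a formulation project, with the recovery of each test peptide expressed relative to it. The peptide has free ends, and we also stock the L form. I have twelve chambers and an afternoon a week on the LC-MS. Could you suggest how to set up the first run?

Use the first run to measure how long the D peptide survives before you adopt it as a reference. Bonds between D-residues resist most mammalian peptidases, but larazotide has glycine at both ends, and achiral glycine is unchanged in an all-D peptide. On ischemia-injured pig jejunum ex vivo, the D form still loses those glycines, probably to brush-border enzymes, and lasts only about twice as long as the L form. Results vary among laboratories, and whether healthy rabbit ileum behaves this way is unknown.

1. Put the D and L forms at equal concentration on matched pieces of ileum. Run each in tissue-free chambers too.
2. Sample at 0, 30, 60, 120 and 240 minutes, since a final sample alone cannot show the course of any loss.
3. Quantify each parent by LC-MS, and follow products trimmed from the N-terminus, the C-terminus and both. This choice matters most. On injured pig tissue, the main L fragment lacks the C-terminal glycine, while the main D fragment lacks one N-terminal glycine, so a method copied from the L form misses the breakdown. Include the products lacking both N-terminal glycines, with and without the C-terminal one.
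4. Plot each parent against time and compare any decline with the fragments that accumulate.

If the D form disappears without tissue, look into adsorption or chemical instability. If it disappears only with tissue and these fragments are absent, look into uptake, passage across the mucosa and other cleavage products.

If it falls while the trimmed products rise, using it as a stable reference would inflate every relative recovery. In that case, fit the incubation to the measured half-life and compare each test peptide with its own starting concentration. If little disappears, keep it as your four-hour reference.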